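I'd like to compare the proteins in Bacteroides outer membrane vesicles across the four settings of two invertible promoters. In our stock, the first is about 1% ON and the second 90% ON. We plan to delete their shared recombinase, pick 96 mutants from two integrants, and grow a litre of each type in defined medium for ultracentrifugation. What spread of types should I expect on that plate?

Start from where the variety is supposed to come from. You are taking a snapshot of a fluctuating population, and a snapshot inherits the population's proportions. With few founders it can be narrower still, because their descendants have had limited opportunity to diverge.

If your promoters behave independently, about 89% of cells are OFF/ON, 10% OFF/OFF, 0.9% ON/ON and 0.1% ON/OFF. Expect a plate dominated by OFF/ON, perhaps with some OFF/OFF, and don't be surprised by 96 identical clones. You could easily have no vesicles showing what the first locus contributes. Being 95% sure of the rarest type would take around 3,000 independent mutants.

Fortunately, one mutant of any type is enough. Returning the recombinase on a plasmid restarts flipping and can remove the wild-type bias, and curing the plasmid fixes the new combinations. Extra enzyme may explain the change, though that hasn't been demonstrated.

Clone the intact gene and a working promoter into a replicating E. coli–Bacteroides shuttle plasmid, and grow the recipient under selection. When orientation PCR shows both forms of each promoter well represented, passage several cultures without antibiotic and patch for sensitive colonies. Don't count on equal quarters. Type a first batch of about 30, and use its frequencies to decide how many more you need. Restreak your choices and confirm that they lack the plasmid before scaling up.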